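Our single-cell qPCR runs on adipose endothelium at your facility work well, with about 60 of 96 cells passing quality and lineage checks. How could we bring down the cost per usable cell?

I'd screen cells before they go on the chip. Sixty of 96 is a respectable yield, but over a third of your chip positions go to cells you discard.

Sort and preamplify extra plates, then test a little of each diluted product by ordinary qPCR for Cdh5 or Pecam1 and a housekeeping gene. Consolidate the positives onto full chips. About 150 sorted cells should give 90 good ones, leaving room for controls and cutting chip cost per usable cell by up to a third. Preamplification cost per usable cell stays the same, so this pays if screening three plates costs less than one chip run. Keep the cutoff generous to avoid selecting against cells with little RNA.

Look at why the other 36 fail, too. If they are mostly empty or weak wells, check plate alignment and tighten the viability gate. If they carry pericyte or immune markers, stricter singlet gating and a dump channel for CD45 and PDGFRβ are cheap, and may make screening unnecessary.

Sorting several plates per booking and storing them in lysis buffer at minus 80 °C also spreads the setup charge. If reagents dominate the bill, try smaller reaction volumes on half a plate first. If you eventually need thousands of cells, get a quote for droplet sequencing, which is usually cheaper per cell but less sensitive for scarce transcripts.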